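Systems that recover cover their own tracks, so when you look determines what you see. Take a drug carried in medium-chain lipids and digest it in a beaker. Its concentration in the watery phase can collapse within minutes, then creep back. Sample only after an hour and you underestimate the collapse.

Or grow seedlings on rapamycin. Their roots slow down, but can regain speed in a day or two, perhaps because the drug comes out of solution. Measure once, on day six, and they look barely affected. The chemistry differs, but recovery has disguised an early effect both times.

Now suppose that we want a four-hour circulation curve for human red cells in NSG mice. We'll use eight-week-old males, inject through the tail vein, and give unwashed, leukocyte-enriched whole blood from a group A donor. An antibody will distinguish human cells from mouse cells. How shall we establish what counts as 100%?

Once again we set something off and must choose when to look, knowing that a fast excursion could beat us to it. Injection is our enzyme addition, and circulating cells are our aqueous drug. But here we might actually divide by the low point. We would erase the loss and turn recovery into apparent multiplication.

You couldn't deduce the timing from seedlings, so I'll tell you. By five minutes, some human cells have already left the blood, probably held in tissues. With this product, that's the trough. Call it 100%, and your curve will tend to rise above 100% over two to four hours, with no opening dip.

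So define the starting value in the syringe. Add about 20 µl of washed fluorescent mouse red cells, measure the human-to-tracer ratio, and divide every later ratio by it. To see the dip itself, run a pilot with frequent bleeds from one minute.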